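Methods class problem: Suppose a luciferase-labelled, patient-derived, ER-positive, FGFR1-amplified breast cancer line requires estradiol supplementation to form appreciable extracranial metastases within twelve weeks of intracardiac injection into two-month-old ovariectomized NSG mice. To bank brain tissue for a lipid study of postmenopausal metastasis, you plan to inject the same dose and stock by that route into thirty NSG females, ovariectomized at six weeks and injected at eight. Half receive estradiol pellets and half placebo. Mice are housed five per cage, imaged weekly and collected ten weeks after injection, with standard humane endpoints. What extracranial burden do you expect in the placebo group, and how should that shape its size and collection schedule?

You should expect little or no appreciable extracranial burden in the placebo group. You are repeating the stock, dose, route, strain and age at which the line needs estradiol, and collecting two weeks earlier. Scattered cells may survive, but they are unlikely to bring mice to a humane endpoint. That does not tell you the brain burden, since the brain offers different growth signals and makes some estrogen locally.

Could anything in your procedure restore extracranial growth? FGFR1 amplification can support estrogen independence, but it was already present when the requirement was established, as was luciferase. Some placebo pellets contain cholesterol, as I recall, and its metabolite 27-hydroxycholesterol is a weak estrogen receptor agonist. However, milligrams released over months are small beside a mouse's own cholesterol turnover, and circulating cholesterol barely enters an intact brain. Luciferin and anaesthesia are shared by both arms, provided their imaging histories match. None of this justifies extra placebo mice for attrition or an earlier scheduled harvest.

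The active pellets are more troublesome. Besides driving metastasis, sustained estradiol can cause urinary retention, bladder stones and kidney damage, so some supplemented mice may need euthanasia before week ten. If all the placebo mice remain until the end, you would be comparing brains that differ in time since injection as well as treatment. Removing a placebo partner for every early loss would match the timing, but it would cut short tumour growth in the very arm that models menopause, without correcting for the effects of illness on lipids. Those early brains are better banked separately.

Keep fifteen placebo mice and collect them at ten weeks as planned, using the supplemented mice that reach that date as comparators. Losing the placebo group to extracranial disease is a small risk, and early losses are much more likely in the estradiol arm.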